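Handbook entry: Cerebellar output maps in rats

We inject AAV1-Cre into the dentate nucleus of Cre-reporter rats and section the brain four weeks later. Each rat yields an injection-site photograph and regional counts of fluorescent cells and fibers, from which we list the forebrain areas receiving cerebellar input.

1. Inspect the whole ipsilateral parabrachial nucleus, even after a tidy injection. Virus can infect it directly, probably by following the superior cerebellar peduncle. The evidence is limited and comes from mice, so check each rat.
2. Use GFP-tagged Cre, because trace Cre fully activates the reporter. Parabrachial GFP approaching injection-core brightness suggests direct infection. Exclude rats where this is substantial.
3. List reuniens and amygdala labeling as unresolved until leakage is excluded and retrograde tracing confirms a cerebellar source, because parabrachial neurons supply both regions.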